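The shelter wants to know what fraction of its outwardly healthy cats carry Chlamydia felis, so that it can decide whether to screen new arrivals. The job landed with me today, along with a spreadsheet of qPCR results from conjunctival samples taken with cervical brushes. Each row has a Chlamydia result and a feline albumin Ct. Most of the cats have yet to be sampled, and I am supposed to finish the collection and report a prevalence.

That prevalence rests on trusting the negatives, and for an intracellular organism I first have to ask how much cellular material reached the reaction. A firm scrape does not guarantee much. In healthy cats' eyes, a cervical brush delivers only around a fifth of the host DNA that a small flocked swab does, so light infections could be slipping through.

I will collect with flocked swabs from here on, revisit the cats already brushed, and keep results from the two devices separate. Albumin stays in every run to flag poor samples.

To confirm the gain with our kit, I will use both devices on a subset, tossing a coin to allocate eyes. Among uninflamed, test-negative cats, I will average brush Ct minus swab Ct and raise (1 + efficiency) to that power. Inflammatory cells would add host DNA and muddy this ratio.

I cannot use it to correct the old prevalence, however. Host DNA only stands in for cell yield, and improved detection has not been established. Claiming that would require comparing the devices in infected cats, so my report will state the device used and this uncertainty.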